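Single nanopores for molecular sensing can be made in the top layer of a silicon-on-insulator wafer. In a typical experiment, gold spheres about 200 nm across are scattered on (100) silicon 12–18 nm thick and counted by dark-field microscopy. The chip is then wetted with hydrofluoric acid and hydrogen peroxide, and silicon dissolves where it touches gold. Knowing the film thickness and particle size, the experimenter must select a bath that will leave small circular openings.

A particle on so thin a film has almost no silicon beneath it. The buried oxide blocks its descent, and plentiful oxidant probably keeps it etching sideways. At about 0.15 M peroxide, large particles cut slits under 10 nm wide and up to micrometers long. The bulk criterion for straight pores, [HF]/([HF] + [H2O2]) > 0.7, is therefore insufficient.

Lower the peroxide to about 20 mM while keeping HF near 19 M. Freshly mix water, 49% HF and 30% H2O2 at 160:320:1 by volume, protect exposed backside oxide, and etch for about 60 seconds. Small skin exposures can kill, so use 10–20 µL per chip with full HF precautions. In this bath, particles wider than 1.1 times the film thickness detach and leave pores of 4–5 nm.

The evidence for this recipe is qualitative and confined to one HF level, so verify it on a test chip. Round pores produce circular oxide undercuts. If SEM fields several micrometers wide reveal slits, halve the peroxide at fixed HF and repeat.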